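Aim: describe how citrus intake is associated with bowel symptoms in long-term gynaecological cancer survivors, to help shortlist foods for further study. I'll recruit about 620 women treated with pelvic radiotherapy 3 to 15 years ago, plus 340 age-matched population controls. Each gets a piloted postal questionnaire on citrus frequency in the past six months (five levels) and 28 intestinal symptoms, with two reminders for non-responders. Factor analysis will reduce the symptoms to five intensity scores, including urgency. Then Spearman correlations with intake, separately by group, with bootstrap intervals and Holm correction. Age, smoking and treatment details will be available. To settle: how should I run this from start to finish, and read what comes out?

Spearman correlation measures whether women who eat citrus more often rank higher or lower on symptoms, whichever influences the other. Survivors with urgency may well have cut out citrus, pushing the correlation negative. That would undermine a claim of protection, but my aim is to describe associations, and a food that symptomatic women avoid also deserves shortlisting.

I'll go ahead, fixing the analysis plan, mailing questionnaires and both reminders, and recording response rates and missing items. I'll derive the five scores with one scoring scheme for both groups, calculate correlations within each, bootstrap by participant and apply Holm correction across the ten tests. Intervals should be roughly ±0.08 for survivors and ±0.11 for controls if those numbers respond. I'll then check adjustment for age, smoking and, in survivors, treatment, and test any group difference directly.

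A negative urgency correlation will mean that more frequent citrus eaters report less urgency, and a positive one that they report more. A clear association in either direction puts citrus forward for prospective study, while a result near zero means little overall association with current intake.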